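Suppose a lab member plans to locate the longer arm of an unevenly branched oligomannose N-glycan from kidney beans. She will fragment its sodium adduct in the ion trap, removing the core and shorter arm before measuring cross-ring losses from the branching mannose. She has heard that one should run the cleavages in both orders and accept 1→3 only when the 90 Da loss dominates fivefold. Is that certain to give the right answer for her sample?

No. It is a workable approach, but the order effect behind it is established only for 2-aminobenzamide-tagged 6-G1, a glycan galactosylated on its 6-arm, in a linear trap. Her glycan may give other ratios, so she should check its behavior and try these criteria first.

1. Prepare the C-type ion twice, once with the core leaving last and once with the shorter arm leaving last. Comparing them reveals whether order matters here.
2. Record the 60, 90 and 120 Da losses under identical settings. All three are needed, since a 1→6 ion can also have 90 Da as its largest loss.
3. Assign 1→3 if that loss is at least five times each of the others by both routes. A modest lead does not distinguish the linkages.
4. Assign 1→6 if the arm-last pattern is near 4:6:1 and the core-last pattern is near 5:3.5:1. Each route then agrees with its own reference.
5. Leave other results unassigned, since a mismatch alone does not demonstrate a mixture. Search for overlapping fragments of equal mass and calibrate with 6-G1 and its isomer 3-G1.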